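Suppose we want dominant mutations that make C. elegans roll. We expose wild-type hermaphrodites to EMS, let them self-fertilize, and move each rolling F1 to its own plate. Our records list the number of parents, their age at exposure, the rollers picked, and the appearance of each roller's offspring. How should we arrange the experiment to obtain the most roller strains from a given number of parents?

Start with the lesion. Ethylated guanine mispairs at only some replications, so a permanent mutation appears after a variable number of divisions.

If the parent is a late L4 or adult, few divisions remain before fertilization. The mutation may therefore arise in just one lineage of the F1 embryo. Rolling depends on the tissue that makes cuticle, whereas inheritance depends on the germline, so a roller need not transmit.

If the parent is a young larva, many germline divisions remain. The mutation can be fixed before gametes form and reach every F1 cell. The same delay shrinks jackpots. Immediate fixation in one of an L1's two germ cells would affect a quarter of the brood, but delayed fixation usually affects a handful.

It follows that you should synchronize parents, treat at about L2, and distribute them over many plates, counting one line per plate. Then calculate:

Transmitting fraction = candidates with rolling F2 / fertile candidates.

If this is low, treat earlier. Mosaicism is inferred and the exact optimum is uncertain, so judge stages by independent heritable lines per treated parent.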